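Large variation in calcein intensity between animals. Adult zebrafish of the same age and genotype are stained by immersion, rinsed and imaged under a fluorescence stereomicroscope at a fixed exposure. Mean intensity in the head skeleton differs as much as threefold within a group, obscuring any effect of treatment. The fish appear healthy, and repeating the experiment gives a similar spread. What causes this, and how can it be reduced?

The likeliest cause is real variation in bone growth, compounded by uneven staining and positioning. Calcein mainly labels mineralizing surfaces, and adults of the same age can grow at very different rates.

1. Growth differs with size, sex and access to food. Match fish by standard length and sex, and standardize stocking density and ration for a few weeks beforehand.
2. Staining and rinsing vary between fish. Use one batch of 0.2% calcein adjusted to pH 7.0 to 7.4 for exactly 10 minutes, followed by three 10-minute rinses. Image after a fixed delay, ideally the next day, when loose dye has cleared.
3. Tilt and pigment change how much light you collect. Use an agarose mold, fix the zoom and water depth, and measure one lightly pigmented bone, such as the opercle, with background subtracted.
4. If your outline includes the lower jaw, breeding tubercles may contribute. These skin spikes have dead caps that take up calcein and are periodically shed. Locate them in reflected light and see whether excluding them narrows the spread.

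To separate the first three, remount and image six fish three times each. Large differences within a fish implicate positioning. If readings agree, compare head intensity with background and body length. Bright soft tissue suggests poor rinsing, while a relationship with size suggests growth.

If the spread persists, compare each fish with its own pretreatment baseline, or label with alizarin red and then calcein three to four weeks later and measure the growth between labels. That distance depends much less on brightness.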